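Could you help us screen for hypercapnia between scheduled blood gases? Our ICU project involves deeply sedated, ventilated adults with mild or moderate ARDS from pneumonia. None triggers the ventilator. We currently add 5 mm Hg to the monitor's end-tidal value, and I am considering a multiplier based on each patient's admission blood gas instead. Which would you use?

I would change the breath you sample. In ARDS the ordinary gap is around 10 mm Hg and grows with hypercapnia, so adding 5 can miss the patients you want. A multiplier assumes fixed dead-space dilution, yet the gap depends on how the breath is delivered. An inspiratory pause with a long exhalation abolishes it on average, probably through gas mixing and fuller emptying.

1. Choose haemodynamically stable patients who can tolerate a pause and have no brain injury.
2. Keeping oxygen as it is, switch to 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2.
3. Apply a 10-second end-inspiratory hold.
4. Record PCO2 as the first 4-second exhalation finishes, verifying a plateau and passive flow.
5. Reinstate the usual settings.

Apply neither of your corrections to this number. It already averages 1–2 mm Hg over PaCO2, with a standard deviation of roughly 3. Flag anything above 48, but expect to miss about a quarter of hypercapnic cases.

Validation is still slight, so compare readings with scheduled gases drawn just before the hold. Keep using blood whenever tight control matters.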